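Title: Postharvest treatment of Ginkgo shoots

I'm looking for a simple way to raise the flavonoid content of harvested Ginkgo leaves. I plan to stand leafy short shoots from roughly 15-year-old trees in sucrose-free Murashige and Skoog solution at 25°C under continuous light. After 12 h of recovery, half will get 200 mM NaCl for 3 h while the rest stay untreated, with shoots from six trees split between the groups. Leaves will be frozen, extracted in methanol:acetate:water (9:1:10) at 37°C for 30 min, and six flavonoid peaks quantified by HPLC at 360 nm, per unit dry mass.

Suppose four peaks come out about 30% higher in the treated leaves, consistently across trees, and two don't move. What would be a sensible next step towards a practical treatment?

Splitting each tree's shoots between the groups controls for differences between trees, so a consistent 30% rise is a good lead. Expressing it per unit dry mass also means that the leaves cannot look richer merely because they lost water. Two unchanged peaks are unsurprising, since individual flavonoids need not respond together.

Adding 200 mM NaCl lowers the solution's water potential by roughly 0.9 MPa, so the trigger could be water withdrawal as much as the ions themselves. That distinction would matter if you were claiming a salt-specific mechanism. Your aim, though, is more flavonoid, and the leaves contain the same extra amount whichever part of the treatment caused it. Salt is already cheap and easy to apply, so an osmotic control would not change your next move.

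What you need now is the dose and duration that give the best return. Try, for example, 0, 100, 200 and 300 mM NaCl for 1.5, 3, 6 and 12 h, again dividing each tree's shoots among the treatments and harvesting untreated shoots at each time. Use standards to express the results as milligrams per gram of dry leaf, both individually and summed, because the overall gain depends on how abundant the four responsive compounds are. Note any wilting or browning.

Run that concentration and time series next, then confirm the mildest treatment that gives near-maximal yield on a larger batch, dried as you would in production.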